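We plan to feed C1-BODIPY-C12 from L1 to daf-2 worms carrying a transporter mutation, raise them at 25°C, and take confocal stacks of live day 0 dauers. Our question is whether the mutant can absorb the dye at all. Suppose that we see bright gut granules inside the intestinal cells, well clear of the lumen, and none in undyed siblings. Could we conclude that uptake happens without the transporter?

You are naming an organelle by its brightness, using a convention from another stage of life. Such conventions can fail when a different compartment takes up the label. Here that is quite likely: gut granules are brightest in late non-dauer larvae, but in new daf-2 dauers the bright structures are mostly lipid droplets.

For that to mislead you, though, your conclusion would have to depend on which organelle holds the dye. Yours depends only on the dye being inside the cell, and both candidates are intracellular. The undyed siblings rule out autofluorescence.

So yes, you could conclude that the mutant absorbs dye. Image as planned, with identical settings for dyed and undyed worms, and report intracellular fluorescent puncta. This question needs no comparison with a strain lacking granules.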